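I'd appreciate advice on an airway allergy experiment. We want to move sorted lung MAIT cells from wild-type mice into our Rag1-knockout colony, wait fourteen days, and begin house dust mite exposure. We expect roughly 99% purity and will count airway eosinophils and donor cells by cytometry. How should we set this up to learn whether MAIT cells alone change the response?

Relying on the sort overlooks contaminant growth: in Rag2−/−γC−/− hosts, conventional T cells approach a tenth of the graft within a fortnight. There, early anti-CD4 plus anti-CD8 makes them undetectable, yet CD4+, CD8+ and double-negative MAIT cells remain, at similar overall frequency.

Your mice have NK cells, so subset preservation needs testing. Pilot 0.1 mg of each intraperitoneally on days 2 and 5, comparing day-14 purity and absolute subset counts with untreated recipients. If the graft is clean, proceed with treatment and antibody-only controls, reporting any subset loss.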